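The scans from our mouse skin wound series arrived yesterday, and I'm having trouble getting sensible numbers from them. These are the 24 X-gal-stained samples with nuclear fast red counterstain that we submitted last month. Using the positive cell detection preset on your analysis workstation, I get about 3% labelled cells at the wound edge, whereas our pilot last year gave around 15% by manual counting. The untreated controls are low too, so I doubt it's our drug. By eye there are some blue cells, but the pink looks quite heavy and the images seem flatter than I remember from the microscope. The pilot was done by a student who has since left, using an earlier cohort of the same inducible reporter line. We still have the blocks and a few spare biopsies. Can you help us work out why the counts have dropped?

Most likely the preset is missing blue cells under the heavy pink. These presets usually expect haematoxylin and DAB, so they separate your colours poorly. Count five or six wound-edge regions manually on the scans, then the same regions down the microscope.

- If both counts approach 15%, it's the analysis. Set stain vectors from blue-only and pink-only areas, detect cells on optical density sum, and threshold blue against a reporter-negative section. Include the cytoplasm unless your lacZ is nuclear, and validate against manual counts before running all 24.
- If only the microscope count is high, it's the scan. We can check focus, white balance and exposure, then rescan.
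- If both are low, recut two blocks and compare no counterstain with 30 to 60 seconds of fast red. Dewax and mount without xylene, because it can dissolve the blue.
- If the recuts are also low, suspect staining, induction or blue lost during embedding. Compare fixation and induction records between cohorts, and we can check whether your samples were processed through xylene. Stain a spare biopsy with fresh reagents beside a known positive, provided it was stored to preserve enzyme activity. Photograph it, then have us embed half as before and half without xylene. More blue in the xylene-free half points to processing. The paraffin blocks can't be restained with X-gal.

Please bring the pilot slides if you can find them. Recounting them with the same wound-edge boundary will show whether the original 15% is comparable.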